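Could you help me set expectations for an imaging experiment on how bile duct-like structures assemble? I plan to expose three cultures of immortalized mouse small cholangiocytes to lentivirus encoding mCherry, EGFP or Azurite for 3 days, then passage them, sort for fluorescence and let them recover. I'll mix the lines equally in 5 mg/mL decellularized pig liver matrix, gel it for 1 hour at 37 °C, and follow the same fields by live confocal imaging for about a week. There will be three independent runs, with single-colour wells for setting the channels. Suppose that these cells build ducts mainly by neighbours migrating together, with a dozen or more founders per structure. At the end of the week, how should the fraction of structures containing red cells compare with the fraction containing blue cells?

Let's start with the founders. If each has a one-in-three chance of being red, a structure with twelve lacks red with probability (2/3)^12, or about 0.8%. We get the same for blue, and more founders make absence rarer still.

Now imagine we finish with far fewer blue-containing structures, although the channels were set correctly. Working backwards, could transduction, sorting or the protein have left that line poor at building ducts? If blue cells joined only half as readily, they would supply a fifth of the founders and still appear in about 93% of structures. To fall to around 70%, they would need a four- to fivefold handicap. That is unlikely in sorted pools of the same immortalized line, where insertion effects average out, and it would probably show as poor growth or assembly in the single-colour wells.

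What those wells could more easily miss is a blue cell buried in a mixed structure. Azurite is relatively dim, and violet excitation scatters more and excites matrix autofluorescence. But we only need to detect one blue cell per structure, among about four sorted founders and their descendants. Missing them all is unlikely at depths where the blue-only cells are clearly visible.

So we should expect the red and blue fractions to be essentially equal and both close to 100%, about 99% for twelve founders. Roughly 98% or more of structures should contain all three colours, although the proportions within each will vary considerably.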